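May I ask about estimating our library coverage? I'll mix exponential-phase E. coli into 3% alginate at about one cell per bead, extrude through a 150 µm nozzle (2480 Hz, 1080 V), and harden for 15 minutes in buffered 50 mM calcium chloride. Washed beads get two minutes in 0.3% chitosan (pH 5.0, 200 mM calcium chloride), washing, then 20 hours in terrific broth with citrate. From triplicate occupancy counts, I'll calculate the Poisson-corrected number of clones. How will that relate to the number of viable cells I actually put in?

Let's imagine that our triplicates agree beautifully, yet the library is much smaller than the input. What could they have missed? A founder killed during encapsulation leaves an empty-looking capsule, and random killing preserves the Poisson distribution. Our calculation would correctly count surviving founders without revealing the loss.

So we walk back through the steps. Extrusion through 150 µm is gentle for a micron-sized bacterium, and the voltage charges the droplet surface without putting an electroporating field across the cells. Fifteen minutes in buffered 50 mM calcium chloride is well tolerated, as are two minutes at pH 5. Chitosan is the credible suspect because it damages bacterial membranes. However, it complexes with alginate at the bead surface, exposure is brief, and 200 mM calcium competes for its binding sites on the cells. To halve survival in a bead roughly 300 µm across, it would have to kill everything in the outer 30 µm. Some loss near the surface is plausible, but that much is unlikely. By the time citrate liquefies the core, free chitosan has been washed away, and the rich broth supports recovery.

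We could also miscount if cells divided between titration and extrusion, or remained clumped. A prompt, well-mixed preparation, with viable counts taken from the alginate feed, keeps that small. Daughters produced after encapsulation stay together and count as one founder.

We should therefore expect the corrected number to be close to the viable input, perhaps modestly lower, after allowing for feed left in the apparatus and beads lost. For an occupied fraction f among N capsules, we calculate −N ln(1 − f). At one viable cell per bead, about 63% should be occupied, which corrects back to about N founders. We can use that for coverage, remembering that several founders may carry the same library variant.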